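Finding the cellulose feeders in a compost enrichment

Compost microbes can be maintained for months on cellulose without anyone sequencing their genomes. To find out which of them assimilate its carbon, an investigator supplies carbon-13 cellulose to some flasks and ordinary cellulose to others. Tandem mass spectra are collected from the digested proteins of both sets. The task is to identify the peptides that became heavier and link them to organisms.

Sequences predicted de novo are fitted to spectra, so an incorrect one of the right mass can outscore the real peptide. Decoys seldom expose this, and rejecting the winner afterward does not reinstate the loser. A database containing every prediction can thus identify fewer real peptides than a smaller one.

Run Casanovo on the unlabeled flasks' spectra, admit only sequences scoring above 0.99, and then search with cleavage disabled. The labeled peptides released from competition can outnumber those excluded. Confirm the threshold for your material by searching afresh at several values and counting replicated labeled peptides that match credible organisms.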